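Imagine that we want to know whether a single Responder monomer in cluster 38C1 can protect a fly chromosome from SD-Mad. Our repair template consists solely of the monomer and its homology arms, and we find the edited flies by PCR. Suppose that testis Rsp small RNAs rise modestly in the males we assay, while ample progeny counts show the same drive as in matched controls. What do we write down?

Some of you will hesitate over a negative result at this locus, and there is a case where you should. When three Rsp monomers sit in 38C1 next to 3xP3-DsRed, the small RNAs go up but SD-Mad drives as strongly as ever. Take the cassette out and drive weakens. With an allele like that, you excise and repeat the crosses before you say anything.

Now look at our template. It held the monomer and the arms, and we found the edit by PCR. This chromosome has never carried a marker. Whatever it is about that cassette that causes the trouble, our flies do not have it, and a Cre cross would have nothing to remove.

So we analyze the experiment in the ordinary way. For each father, divide the offspring inheriting SD-Mad by the total, compare the groups, and give the difference with its confidence interval. Keep the claim to the dose and haplotype we tested. We write that this insertion, at this level of Rsp small RNAs, does not detectably weaken SD-Mad drive.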